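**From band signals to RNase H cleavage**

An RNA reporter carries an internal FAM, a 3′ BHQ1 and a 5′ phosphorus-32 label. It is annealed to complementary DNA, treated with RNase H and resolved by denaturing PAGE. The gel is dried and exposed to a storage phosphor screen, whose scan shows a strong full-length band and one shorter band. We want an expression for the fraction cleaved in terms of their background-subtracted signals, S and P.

The signals originate in radioactive decays, which deposit energy in the screen in proportion to the labelled molecules in each band. Suppose a lane holds N labelled molecules, of which a fraction x has been cut. If intact and cut molecules yield signals a and b apiece, then

S = aN(1 − x) and P = bNx.

Eliminating N gives

x = P/(P + (b/a) × S).

The ratio b/a would need measuring if these were FAM fluorescence signals. Denaturing electrophoresis can remove most BHQ1 quenching, probably by altering the quencher chemically, and a ratio taken from solution or dye separation would then make x much too small.

Here, however, the screen records phosphorus-32. Each labelled molecule has one radioactive end whether or not it has been cut, and BHQ1 has no influence on decay. Hence a = b, and the familiar expression holds:

x = P/(P + S).

Locate the intact band with an untreated sample, confirm that the exposure is unsaturated, and apply this expression directly to every lane.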